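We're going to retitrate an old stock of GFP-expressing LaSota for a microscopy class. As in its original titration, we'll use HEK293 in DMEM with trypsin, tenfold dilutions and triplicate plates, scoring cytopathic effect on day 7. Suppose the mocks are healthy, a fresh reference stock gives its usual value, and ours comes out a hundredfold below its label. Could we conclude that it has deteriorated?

You are inferring infection from how cells look, and an indirect sign can undercount whenever the underlying event happens without it. That would require infected wells that remain nearly normal in appearance. It happens with the spike-expressing LaSota vector, which may only round up occasional HEK293 cells, and is the reason for titrating that vaccine on Vero in VP-SFM.

Your stock, however, is the GFP vector, which gives similar titers on HEK293 and Vero by day 7. You aren't using it to vouch for another construct, and you are repeating the assay that produced the label.

So yes, you could conclude that it has lost infectivity. A hundredfold fall is far beyond ordinary plate variation of around 35%. Run the HEK293 assay as planned, read it on day 7, and relabel the stock with the new titer.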